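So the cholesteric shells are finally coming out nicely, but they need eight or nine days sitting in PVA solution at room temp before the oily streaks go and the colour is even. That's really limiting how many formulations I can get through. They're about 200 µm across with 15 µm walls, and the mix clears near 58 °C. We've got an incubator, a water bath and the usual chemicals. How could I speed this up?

Anneal them warm, just below the clearing point. I'd start at 52 to 54 °C overnight, where the much lower viscosity lets oily streaks shrink faster. Getting down to a day or two is a reasonable hope, though it will depend on the mixture.

Use the water bath, since it is usually steadier than an incubator. Leave the shells in their PVA solution in nearly full, tightly capped vials, and check the temperature in a dummy vial beside them. Avoid reaching 58 °C, because cleared shells in the usual 80 to 89% hydrolyzed PVA can burst as they cool back through the transition. Grades of 98% or more can keep them intact, but you would still get fresh defects. After annealing, switch off the bath and let them cool in it. Judge the colour at room temperature, as the pitch can shift when warm, and wrap the vials in foil if the mix is reactive.

If heat alone isn't enough, add osmotic swelling. Water drawn into the core stretches and thins the wall, which helps clear defects. For existing shells, dilute the outer phase with an equal volume of water, keeping at least 1 to 2 wt% PVA. For a stronger, more controlled effect in new batches, try 0.1 M sucrose inside and 0.06 M outside. That should take them towards 230 µm with walls around 11 µm. The catch is greater fragility and possibly weaker reflection. If the final diameter matters, make the walls about 10 µm from the start by lowering the liquid crystal flow rate.

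To choose, split one batch into room temperature, warm, diluted, and warm plus diluted. Photograph about thirty shells from each at 4, 24 and 48 hours, counting both clean shells and survivors. If the warm ones break, drop to 45 °C and allow longer.

Measure the clearing point of each new formulation and stay about five degrees below it, since changing the dopant content moves it. You can also screen colour in a rubbed planar cell within minutes, and only make shells from the promising mixtures.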